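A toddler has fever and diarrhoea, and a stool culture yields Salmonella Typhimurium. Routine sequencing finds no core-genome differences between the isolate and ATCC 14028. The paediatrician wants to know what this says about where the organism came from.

**Does the match establish a laboratory source?**

It does not. Descendants of this common control strain circulate in food, animals and water, often with core genomes identical to laboratory stocks.

**What evidence would help?**

Check which controls each handling laboratory used and when. Ask about food, animals and household laboratory contacts. Look for engineered markers, which indicate laboratory origin, or newly acquired natural plasmids or prophages, which favour outside circulation. Finding neither is uninformative.

**Does the child still count as a case?**

The child counts provisionally, unless independent evidence indicates contamination.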